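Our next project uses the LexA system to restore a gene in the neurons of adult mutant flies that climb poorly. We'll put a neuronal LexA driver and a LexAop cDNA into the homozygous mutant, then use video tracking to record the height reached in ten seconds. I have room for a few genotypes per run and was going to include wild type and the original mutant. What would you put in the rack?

Add homozygous mutants with one copy of the same LexA chromosome and no cDNA, matching any reporter in the rescue flies. GAL4 driver chromosomes can change a mutant's severity, so take the same precaution with LexA. If your driver impaired climbing while the cDNA improved it, the rescue flies could score just like the original mutant.

Run the driver-only mutants beside the rescue flies in every session, matched for age and sex. Measure rescue as the rescue group's mean height minus the driver-only mean, and report it with a confidence interval based on replicate vials.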